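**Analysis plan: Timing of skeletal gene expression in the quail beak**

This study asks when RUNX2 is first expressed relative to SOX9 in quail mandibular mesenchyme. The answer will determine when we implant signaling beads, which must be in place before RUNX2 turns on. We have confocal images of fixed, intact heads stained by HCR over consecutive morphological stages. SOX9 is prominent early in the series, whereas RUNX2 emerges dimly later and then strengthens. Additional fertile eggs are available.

Reading onset from these images could place RUNX2 too late and schedule implantation after expression has begun. Weak facial transcripts can escape detection in fixed whole mounts, creating a spurious sequence.

**Primary measurement.** Both onsets will come from HCR on fresh-frozen sections. Heads will be frozen unfixed in OCT, sectioned serially at 12–20 µm across the mandible, and fixed on the slide. RUNX2 will occupy a low-autofluorescence channel, and confocal settings will remain constant.

**Scoring.** Detection must exceed no-probe background in adjoining sections from several embryos. Sampling will cover the previously blank stages and extend earlier until sections are negative. Neither increased probe nor staining outside the mandible will be accepted as confirmation of a whole-mount negative.

**Reporting.** Each earliest detection will be listed with its preparation. A positive youngest stage gives only an "at or before" date, and a tie leaves the order unresolved.

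**Uncertainty.** The rationale rests on limited mouse evidence. We will compare preparations at matched stages to learn whether quail shows any detection delay.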